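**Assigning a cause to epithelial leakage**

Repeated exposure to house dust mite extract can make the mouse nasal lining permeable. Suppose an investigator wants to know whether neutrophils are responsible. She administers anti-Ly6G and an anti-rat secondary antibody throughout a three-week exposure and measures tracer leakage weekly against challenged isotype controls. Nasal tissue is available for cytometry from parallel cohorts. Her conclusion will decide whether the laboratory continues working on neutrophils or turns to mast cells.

A conclusion about leakage can extend only to cells that were actually removed. Nasal neutrophils include Siglec-F+ and Siglec-F− populations, and extended antibody treatment may suppress the first more dependably than the second. An overall count cannot distinguish moderate loss of both from near elimination of one. The investigator must therefore establish the fate of each.

1. Sample treated and control noses on days 7, 14 and 21, with naive animals for reference. Blood, spleen and marrow cannot confirm loss of the nasal Siglec-F+ cells.
2. Label circulating leukocytes with intravenous fluorescent anti-CD45 just before euthanasia.
3. Stain surface markers, keeping Siglec-F and CD11c out of any dump channel. Fix, permeabilise and stain Ly6G internally, as the injected antibody blocks its surface detection.
4. Select live, single CD11b+ Ly6G+ leukocytes lacking the intravenous label. Divide them using a Siglec-F fluorescence-minus-one control. Siglec-F+ cells without Ly6G are eosinophils.
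5. In controls, check that the Siglec-F+ neutrophils have more CXCR2, CD11c and CD49d, and less CD62L, than the other subset.
6. Tabulate frequencies and absolute numbers by subset and day, beside the totals. Calculate depletion as 100 × (1 − mean treated number / mean same-day control number), attach a confidence interval, and judge success for each subset.

Now read each week's leakage against that table. If Siglec-F− cells persisted and leakage was unchanged, they remain candidates, and abandoning neutrophils would be unjustified. If leakage improved while only Siglec-F+ cells fell, those cells are implicated, although an antibody that targets both cannot prove them solely responsible. Unchanged leakage argues against a requirement for neutrophils generally only when both populations stayed low.

Support for unequal depletion is slender, laboratories disagree, and the mechanism is unknown. The table must establish whether it occurs in this allergy model, and in which direction.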